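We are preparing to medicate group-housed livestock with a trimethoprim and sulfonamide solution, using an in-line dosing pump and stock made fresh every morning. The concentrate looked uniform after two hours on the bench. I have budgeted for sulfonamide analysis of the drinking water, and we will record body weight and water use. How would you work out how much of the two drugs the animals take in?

Assay both drugs separately in the water the animals actually drink. Their proportions can change between bottle and trough, leaving trimethoprim at around 5% of target while the sulfonamide looks satisfactory. Neither fresh stock, organic diluent nor your bench check rules this out, and visible deposits may appear only later.

First repeat the stock test with farm water and temperatures for the full day, measuring both ingredients. During treatment, sample the stock and several troughs just before every renewal, then at roughly 1, 4, 8 and 12 hours.

Express recovery as measured concentration over target. When both drugs start low, the pipes are probably still filling. When one remains low, it is being lost selectively, and its stock result helps place the loss in the container or downstream. In that case, dilute the stock and raise the pump fraction, or change formulation, and reassay.

Multiply each concentration in mg/L by that interval's intake in L/kg, and total the day. Avoid borrowing 5% as an adjustment, because it rests on little evidence and your system may lose much less.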